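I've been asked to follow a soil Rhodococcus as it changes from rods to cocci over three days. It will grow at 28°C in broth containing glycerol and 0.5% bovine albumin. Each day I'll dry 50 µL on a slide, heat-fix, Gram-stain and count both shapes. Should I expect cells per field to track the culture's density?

That expectation rests on a dried film staying put through repeated flooding, with nobody checking that it has. Attachment that suffices during preparation often gives way when liquids are exchanged. I'm reminded of producer cells in culture, which tend to yield less, and less consistently, when rinsed at induction, probably because the rinse loosens the cell sheet.

Here the vulnerable sheet is my smear, and it faces four reagents with washes between. I suspect low, erratic counts, which I could misread as stalled growth. If one shape comes off more readily, the proportions would be wrong as well.

The useful fact comes from mycobacteria in acid-fast staining: albumin plus heat is a weak fixative, whereas adding UV-C afterwards makes the same albumin hold well. My broth has enough of it, though both my organism and my stain differ, so I need a pilot.

I'll spread drops over 1 cm circles, dry them, and heat at 65°C for 2 hours. Triplicates will get 5, 10 or 20 minutes of UV-C at about 3.5 mW/cm², each beside a slide under dark paper. If coded counts favour exposure, I'll use the shortest time that retains plenty of well-stained cells.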